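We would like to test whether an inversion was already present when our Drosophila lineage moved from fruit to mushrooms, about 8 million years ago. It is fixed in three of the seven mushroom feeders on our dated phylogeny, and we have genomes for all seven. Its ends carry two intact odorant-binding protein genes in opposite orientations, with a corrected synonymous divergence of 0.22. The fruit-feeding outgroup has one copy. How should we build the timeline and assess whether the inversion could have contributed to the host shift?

Your conclusion depends on keeping the age of the inversion separate from the age of those genes. They are the same if repair of staggered breaks made the duplicate. However, an inversion that splits an existing tandem pair also leaves opposed copies at its ends, and the pair could have arisen after your outgroup diverged. This route is too common to reject as less parsimonious, and it could reverse the order of events on your timeline.

Begin with the species. Place the inversion between the common ancestor of the three carriers and their split from the nearest noncarriers. If the carriers are nested among the other mushroom feeders, that interval probably follows the shift.

Second, align both breakpoints, including noncoding flanks, against each other and the uninverted arrangement. Staggered breaks tend to leave shared intergenic DNA and partial or decayed genes. Intact members of a tandem-prone family, like yours, suggest older duplicates.

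Third, build a gene tree with nearby family members and the outgroup copy. Check the four noncarriers too, since side-by-side copies there would strongly indicate prior duplication.

Fourth, calculate T = K/(2r). With K = 0.22 and a per-lineage neutral rate of 0.011 per site per million years, the copies date to about 10 million years. Carry through the uncertainty in both inputs.

Fifth, compare T with the species interval. Assign it to the inversion only if they agree and the structure supports a simultaneous origin. If T is clearly older, draw the duplication separately and use the interval. If neither interval nor structure can be resolved, report only an approximate maximum of 10 million years, which cannot show that the inversion preceded an event 8 million years ago.

Finally, overlay the host shift with its uncertainty. An inversion interval that is wholly younger argues against a role in starting the shift, while overlap leaves the order unresolved. State that ancestral polymorphism could push the origin earlier than the interval, and that continued gene conversion would undermine the maximum.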